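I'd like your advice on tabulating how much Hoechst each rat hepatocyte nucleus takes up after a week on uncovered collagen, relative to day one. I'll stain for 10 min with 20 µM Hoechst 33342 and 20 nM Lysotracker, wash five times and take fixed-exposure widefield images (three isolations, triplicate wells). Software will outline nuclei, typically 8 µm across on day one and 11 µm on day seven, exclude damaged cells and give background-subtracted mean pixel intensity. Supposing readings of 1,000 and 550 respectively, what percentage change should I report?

The first thing I notice is that your nuclei go from 8 to 11 µm across. Hepatocytes spread on uncovered collagen, and their nuclei tend to flatten with them. A widefield microscope collects light from roughly the whole depth of a nucleus, so mean pixel intensity reflects dye per unit of projected area. The same amount of Hoechst spread over more pixels will look dimmer.

Is that enough to matter against a drop from 1,000 to 550? Area scales with diameter squared, so treating the outlines as circles gives about 50 µm² on day one and 95 µm² on day seven, a 1.89-fold increase. With no change in dye content, a mean of 1,000 would fall to about 530. That is almost exactly your reading.

Since you want the amount per nucleus, I would multiply mean intensity by area. Day seven relative to day one is then 0.55 × 1.89, or about 1.04. The apparent 45% loss becomes a gain of roughly 4%, which I wouldn't distinguish from zero using rounded, typical diameters. Fixed exposure, washing and background subtraction don't remove this effect, because it comes from the geometry of the nuclei themselves.

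Your planned images will contain everything needed to do this properly. Have the software export background-subtracted integrated intensity for each nucleus, so that each mean is paired with its own area. Average within wells and then across the triplicates, calculate the day-seven to day-one ratio for each isolation, and give the mean and spread of those three ratios. Tabulate area and mean intensity alongside so readers can see why the nuclei look fainter.

On these numbers, report essentially no change in Hoechst signal per nucleus, roughly +4%. The 45% decrease describes only mean pixel brightness and shouldn't be presented as reduced uptake.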